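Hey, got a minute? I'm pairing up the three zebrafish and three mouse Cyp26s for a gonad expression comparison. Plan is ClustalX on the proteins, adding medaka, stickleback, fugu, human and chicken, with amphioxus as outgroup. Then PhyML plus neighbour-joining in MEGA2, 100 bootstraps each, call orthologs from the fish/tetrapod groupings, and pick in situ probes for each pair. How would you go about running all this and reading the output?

Seven vertebrates with about three genes each, plus amphioxus, give roughly two dozen proteins of 500 residues. Perhaps 400 columns will survive trimming, and the trees should take minutes to hours.

The main conceptual risk is reciprocal loss: if fish and tetrapods kept different ancient duplicates, a clean tree could pair paralogs. That requires duplicates to persist until the lineages split, followed by complementary losses leaving no second copy in any sampled species. Three subfamilies represented in four teleosts and three tetrapods are much more simply explained by ordinary orthology. Loss after the teleost genome duplication does no harm, because either surviving copy is still orthologous to the mouse gene. Conserved neighbouring genes offer quick corroboration.

Substitution saturation is the other consideration. Fish and mouse orthologs should share roughly 55 to 80% identity, against about 40 to 55% between subfamilies, leaving ample signal. The long amphioxus branch could disturb the root, but is unlikely to move genes between subfamilies. With 100 bootstraps, sampling error at 90% support is about three points, which is adequate.

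The plan can go ahead. Take one full-length protein per gene, align in ClustalX, and remove ragged ends and faulty predicted exons. Run PhyML with JTT or LG plus gamma rates, and neighbour-joining with Poisson or gamma-corrected distances, then root on amphioxus. Look for three clades, each containing a fish group and a tetrapod group, with support above roughly 70 in both trees. The expected pairs are cyp26a1 with Cyp26a1, cyp26b1 with Cyp26b1, and cyp26c1 (cyp26d1 in older zebrafish records) with Cyp26c1. Make species-specific probes of roughly 0.7 to 1.3 kb from divergent regions, and examine all three genes in both species, since orthologs need not share gonadal expression.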